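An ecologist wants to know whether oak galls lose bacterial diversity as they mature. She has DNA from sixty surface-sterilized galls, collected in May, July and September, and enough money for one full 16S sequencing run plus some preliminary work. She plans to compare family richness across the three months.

**What could distort her richness estimates?**
Oak chloroplast and mitochondrial reads can crowd out bacteria, hiding rare families.

**What should she do first?**
She should sequence a size-selected pilot using chloroplast-discriminating V5–V7 primers. Outcomes differ among labs, from almost no host reads to over 90%, so her galls need checking.

**What if oak still dominates?**
She should add oak-matched blocking oligos, made unextendable by 3′ C3 spacers, to the first PCR, targeting the rRNA genes of whichever organelles appear. Blocking both can raise the bacterial share roughly twentyfold, which she should verify by resequencing.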